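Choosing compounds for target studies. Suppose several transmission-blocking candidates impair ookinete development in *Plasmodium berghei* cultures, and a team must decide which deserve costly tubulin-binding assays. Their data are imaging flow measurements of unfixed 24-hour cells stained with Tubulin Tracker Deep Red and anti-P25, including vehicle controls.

Ranking compounds by lost fluorescence is customary, but even healthy ookinetes largely shut out this dye, unlike 4-hour zygotes. The ranking may therefore reflect permeability.

Repeat the assay, giving cells 250 µg/mL lysophosphatidylcholine for 2 minutes and a wash before staining. Because the effect is inconsistent across laboratories, check vehicle controls with and without this step. Labeling will be incomplete, so gate on P25 and shape, report the stained fraction, and compare arrays among stained cells. Advance a compound only once fixed-cell immunofluorescence confirms its microtubule defect.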